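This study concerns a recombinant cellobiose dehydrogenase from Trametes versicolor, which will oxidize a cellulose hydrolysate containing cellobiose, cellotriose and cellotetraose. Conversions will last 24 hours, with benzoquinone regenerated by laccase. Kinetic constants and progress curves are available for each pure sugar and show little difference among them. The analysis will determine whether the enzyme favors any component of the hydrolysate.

Preference will be judged from mixed reactions, since longer chains can be consumed first even when separate constants and progress curves agree. That behavior is documented for only one enzyme, so we assume no direction. We will run triplicate equimolar mixtures under production conditions, keeping enzyme per reducing end equal to that in single-sugar controls. Every sugar and acid will be quantified chromatographically while conversion is incomplete, and their sum checked for each chain length. From fractional conversions f, we will report ln(1 − fA)/ln(1 − fB) beside the kcat/KM ratio, both with uncertainties.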